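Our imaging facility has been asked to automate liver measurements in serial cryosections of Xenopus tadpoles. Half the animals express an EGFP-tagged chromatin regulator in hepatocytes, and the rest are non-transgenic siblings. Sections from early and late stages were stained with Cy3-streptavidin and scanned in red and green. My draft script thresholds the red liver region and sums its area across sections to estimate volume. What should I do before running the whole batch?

Your transgene acts in the very cells whose endogenous biotin generates the red mask. If it changes their state, the script could count unstained liver as missing tissue in transgenics only. Hepatocyte UHRF1 overexpression causes such staining loss in zebrafish, and no threshold can recover an absent signal. That is a single model, so check your tadpoles directly.

Overlay the channels at each stage and search for green liver lacking red, with siblings from the same staining run as controls. If red covers every liver completely, run your script unchanged.

Otherwise, choose a stage when transgenics retain both signals and build independent masks from each channel. Compute d = ln(summed green area / summed red area) per tadpole. Accept the labels as interchangeable only if d is independent of size and the confidence limits of exp(mean d) are near one compared with the difference of interest.

Then segment all transgenics in green and siblings in red, exporting the label used and any staining loss. Verify some late masks against tissue anatomy, because transgenes can be silenced. If the labels disagree, use histological boundaries for both groups.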